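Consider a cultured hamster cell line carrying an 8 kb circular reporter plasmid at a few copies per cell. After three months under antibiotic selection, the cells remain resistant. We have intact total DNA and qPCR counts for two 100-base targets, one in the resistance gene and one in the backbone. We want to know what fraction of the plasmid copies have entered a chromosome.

Integration opens the circle, while selection tends to preserve the resistance gene. Of N copies, let a fraction f be opened at one position. The resistance reference counts N. Another amplicon counts N(1 − f) if interrupted, and N otherwise. Its ratio is therefore either 1 − f or an uninformative 1.

For a clean break placed uniformly within L bases, the chance of interruption is C/L, where C is the length covered by amplicons. With 6,500 bases available, a 100-base target catches under 2% of such breaks. Accompanying deletions improve those odds, but dependable detection requires C to approach L.

Hence, tile everything outside the reference with 1–2 kb amplicons. Lengthen the reference to match, so that fragmentation roughly cancels. Quantify each separately, using long extension and individual standard curves. Then R = min(tile/reference), and f ≈ 1 − R. Averaging five tiles would shrink the drop to f/5.

Noise biases a minimum downward, so set the threshold using intact controls. Tandem arrays and breaks spread across different tiles cause underestimates. Deleted circles mimic integration, so confirm by sequencing junctions.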